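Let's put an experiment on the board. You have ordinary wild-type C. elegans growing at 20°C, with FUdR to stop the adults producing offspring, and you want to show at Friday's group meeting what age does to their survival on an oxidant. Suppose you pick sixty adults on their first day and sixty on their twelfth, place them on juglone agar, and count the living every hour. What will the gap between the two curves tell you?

It will seem to say that aging is good for worms, because the twelve-day-olds last longer. Juglone resistance climbs until roughly day 3 and then falls, and you have sampled on either side of the summit.

So stagger your cohorts and test days 1, 3, 5, 8 and 12 together, with paraquat and heat alongside, judging each stressor from its own peak. Labs differ in what they find, so run that series yourself before trimming it. Expect day 3 to win on juglone, and show your group the fall from that winning age to day 12.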